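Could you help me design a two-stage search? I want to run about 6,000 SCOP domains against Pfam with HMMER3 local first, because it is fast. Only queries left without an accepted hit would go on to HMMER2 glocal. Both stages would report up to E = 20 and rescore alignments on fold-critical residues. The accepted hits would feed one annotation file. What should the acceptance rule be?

Most people would begin by accepting anything below 0.1 at both stages. But for SCOP sequences rescored against Pfam, that passes around four-fifths of HMMER3's reported wrong hits and around half of HMMER2's. HMMER3 needs a cutoff roughly 100 to 1,000 times tighter to pass an equal fraction. Your design uses those same searches, and a wrong acceptance at stage one also denies the query its second search. Set a separate rule for each stage.

1. Decide how many wrong hits per query the final file can tolerate, and set a per-query target for both programs accordingly. I would use a count because HMMER2 reports about three times as many wrong hits, so matching fractions would not match errors.

2. Take a few hundred representative domains of known superfamily. Run all of them through both programs with your intended settings, and rescore.

3. Link each superfamily to every Pfam model that represents it. Label hits to any other model as wrong.

4. Look through the most significant wrong hits and relabel any that are really related. You do not want to tighten a stage against true homologs.

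5. Try a range of cutoffs for each program. You could centre the ranges on 1e-6 for HMMER3 and 3.5e-4 for HMMER2, each of which passes about a tenth of that program's wrong hits at your reporting limit. At every value, write down the fraction of wrong hits passing, wrong hits per query and right hits lost.

6. Choose the loosest value for each program that meets your target. Replay the two stages on the labelled set, since HMMER2 will see only the leftovers in practice.

If the combined errors fit your allowance, launch all 6,000 domains. If they exceed it, tighten the stage supplying the excess until they fit, and then launch.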